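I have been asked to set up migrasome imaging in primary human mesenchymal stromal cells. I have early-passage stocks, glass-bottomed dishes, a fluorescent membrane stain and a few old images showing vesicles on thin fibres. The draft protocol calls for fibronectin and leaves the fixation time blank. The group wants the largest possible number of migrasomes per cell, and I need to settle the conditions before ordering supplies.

My first instinct is to encourage crawling, but what I actually need is retraction fibres. These cells can produce them just by pulling in their margins, without going anywhere. Picking fibronectin for motility would overlook that source.

I will therefore start with poly-L-lysine at 5 µg/cm², which tends to give higher counts than the usual matrix proteins. The concentration in µg/mL is 5 times the wetted area in cm², divided by the volume in mL. Firmer anchoring is the likely explanation, although I cannot say whether more migrasomes form or more are retained.

I will use passages 3–5, keep neighbouring networks apart, and fix at 24 hours, since extra days may only add detached vesicles. After wheat germ agglutinin staining, I will search each cell's entire border for both small triangular and large round migrasomes, tallying loose ones separately. The stain is nonspecific, so I need a TSPAN4 check.

Support for this choice is narrow. I will run fibronectin at the same dose in three independent experiments and compare medians from over 50 cells per replicate.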